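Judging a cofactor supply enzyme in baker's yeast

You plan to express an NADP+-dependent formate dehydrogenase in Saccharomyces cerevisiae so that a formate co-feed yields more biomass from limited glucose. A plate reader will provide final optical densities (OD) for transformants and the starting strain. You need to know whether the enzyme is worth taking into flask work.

Most people would run one growth comparison and reject the enzyme after a tie. That misses a real benefit in one formate-grown Yarrowia lipolytica lineage, where oxidative stress hides an approximate doubling of final OD. The effect isn't established for baker's yeast, but it is cheap to check.

After verifying activity, grow the starting strain and at least three independent transformants in replicate, with either 10 mg/L butylated hydroxytoluene (BHT) or matched acetone. Use a 10 g/L acetone stock. Count a benefit as masked only if transformants lead with BHT and their OD ratio to the parent climbs beyond scatter.

Published results conflict across labs on whether raising NADPH increases reactive oxygen species (ROS). Check each group with 20 µM dichlorofluorescin diacetate for 30 minutes, reading fluorescence per OD at 485/535 nm.

If transformant ROS drops clearly below the untreated parent's without a growth lead, examine other bottlenecks. If BHT achieves neither that drop nor better growth, try different protection. If the lead requires protection, advance the enzyme and trial superoxide dismutase or glutathione reductase overexpression, measuring ROS again.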